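Dear student,

Two fragments of annexin A2, a cell-surface protein, run at almost the same place on a blot. Different proteases make them in cultured endothelial cells. Inhibit either enzyme and the other still supplies a band, so the one you blocked seems irrelevant.

Something similar happens in fly memory neurons given the sodium channel NaChBac. After several days they barely spike, yet calcium signals in their axons can look normal, probably because slow voltage changes still admit calcium. Both measurements record an outcome without revealing what produced it.

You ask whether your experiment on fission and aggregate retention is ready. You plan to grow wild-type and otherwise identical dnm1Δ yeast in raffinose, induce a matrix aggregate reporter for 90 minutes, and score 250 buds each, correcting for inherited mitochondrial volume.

Your bud count is equally blind to how its result arises. Fission is the blocked protease, and the surviving one corresponds to the nets that unopposed fusion builds. These concentrate aggregates in the mother, so retention may match or exceed wild type, and you would call fission useless or harmful. Volume correction fails because aggregates are unevenly distributed.

Unlike the second protease, the nets are created by your intervention, so you need a strain that never forms them. Make dnm1Δ fzo1Δ your main test, deleting DNM1 first to protect mitochondrial DNA, and confirm that it is tubular. Include dnm1Δ mgm1Δ, thought to have a discontinuous matrix, to examine residual clustering through that compartment. Follow clustering for 90 minutes after induction as well as counting buds, and keep the single mutant only as a morphology control.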